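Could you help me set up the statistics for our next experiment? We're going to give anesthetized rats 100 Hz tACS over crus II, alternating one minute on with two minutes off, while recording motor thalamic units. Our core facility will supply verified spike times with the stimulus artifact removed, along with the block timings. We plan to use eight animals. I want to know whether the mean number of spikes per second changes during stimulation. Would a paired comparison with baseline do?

Divide each unit's spike count by the recording time, separately for stimulation and the preceding baseline, and take the difference. That answers your question directly.

At 100 Hz in this preparation, cells often fire at two opposite phases, which makes ordinary phase-locking scores misleadingly small when the phase vectors are averaged. Your outcome is a count, and every spike adds one wherever it falls in the cycle, so nothing cancels.

Average the differences within each rat, run your paired comparison across animals, and report the rate change with its confidence interval.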